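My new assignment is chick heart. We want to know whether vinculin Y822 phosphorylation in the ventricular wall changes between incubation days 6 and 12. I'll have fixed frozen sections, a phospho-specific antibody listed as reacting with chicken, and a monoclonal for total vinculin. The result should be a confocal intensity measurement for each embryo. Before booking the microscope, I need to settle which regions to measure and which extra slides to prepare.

My first instinct is to measure inside the vinculin-positive structures. But in fixed developing mouse heart, that loses much of the specific signal, because pY822 is mostly in cytoplasmic puncta while the monoclonals label adhesions. That hasn't been established for chick. Still, leaving out the mask costs almost nothing, so I'll work without it.

That means I need independent evidence for whatever staining I see. I have no Y822F chick tissue, so I'll prepare neighboring sections with phosphatase or buffer alone at both ages. This tests phosphate dependence without telling me which protein carries it. I'll also make single-stain and no-primary slides.

Alpha-actinin will identify the muscle. I'll capture full cells at constant settings, look through thin projections individually and overlaid, and threshold against my negatives. My readout will be pY822 intensity per myocyte area, including interiors and junctions.

If staining survives effective phosphatase treatment, I'll treat it as background. If it disappears, I'll count it as phosphate-dependent signal, whether or not total vinculin shows in the same place.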